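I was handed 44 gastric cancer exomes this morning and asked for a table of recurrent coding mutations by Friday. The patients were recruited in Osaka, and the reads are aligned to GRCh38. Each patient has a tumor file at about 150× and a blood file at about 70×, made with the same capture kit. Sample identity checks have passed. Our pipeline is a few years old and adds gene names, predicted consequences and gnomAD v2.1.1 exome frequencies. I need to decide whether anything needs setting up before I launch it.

I should run the usual paired tumor and normal calling and count recurrence from the calls that pass.

The gnomAD version would worry me if I had only tumors. A population database then has to stand in for each patient's inherited genome, and an older release can lack even very common alleles. Those slip through a 5% cutoff and look like recurrent cancer mutations. For that job I would combine current exome, genome and local frequencies, and treat blanks as unknown.

But every patient here has a blood exome at good depth over the same targets. An inherited allele will appear in that person's blood reads and be rejected whether or not any database lists it. The frequency column is not what decides somatic status, so comparing releases would add little to Friday's table.

I will call each tumor against its own blood sample, keep the standard quality filters and the requirement for adequate normal depth, and tally coding mutations by gene and position. After the routine look at the reads behind the top hits, I can send the table.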